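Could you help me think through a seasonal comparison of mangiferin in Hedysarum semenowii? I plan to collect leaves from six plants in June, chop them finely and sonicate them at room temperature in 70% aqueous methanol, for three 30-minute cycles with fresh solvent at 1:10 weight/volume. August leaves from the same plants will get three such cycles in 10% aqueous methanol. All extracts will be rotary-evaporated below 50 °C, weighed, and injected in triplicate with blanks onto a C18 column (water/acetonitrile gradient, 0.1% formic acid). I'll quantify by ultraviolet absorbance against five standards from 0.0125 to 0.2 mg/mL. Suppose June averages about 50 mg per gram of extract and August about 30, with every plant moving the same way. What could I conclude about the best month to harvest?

At face value, June looks better, with about two-thirds more mangiferin per gram of extract and all six plants agreeing.

However, the solvent changes along with the month. Mangiferin is poorly soluble in water and is generally recovered much better in 70% methanol than in 10%, particularly at room temperature. The watery solvent still extracts sugars and salts, which add to the extract's weight, and it leaves degrading enzymes more active. These effects would tend to lower the August figure and could account for the entire gap. Every plant undergoes the same solvent change, so their agreement cannot distinguish it from a seasonal effect, and neither can replicate injections.

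Use 70% methanol in both months, with matched drying and handling. Report mangiferin per gram of dry leaf, since total extract yield can also vary seasonally, and record leaf biomass if you want yield per plant.

With the current plan, you could not identify the better month. August leaves might contain as much mangiferin as June leaves, or more.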